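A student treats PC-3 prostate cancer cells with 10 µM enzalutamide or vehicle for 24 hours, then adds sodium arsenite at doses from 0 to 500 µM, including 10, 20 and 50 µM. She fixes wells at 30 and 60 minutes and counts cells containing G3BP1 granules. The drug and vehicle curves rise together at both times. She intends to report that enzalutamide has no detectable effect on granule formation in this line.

1. PC-3 cells lack the androgen receptor (AR). Why does that matter?

Enzalutamide sensitizes AR-positive cells to granule formation, and here its target is missing.

2. When would a negative result be suspect?

It would be suspect in AR-positive cells tested only above about 100 µM arsenite. There, AR's contribution appears under enzalutamide plus roughly 20 µM, as a lag after knockdown that fades by 75 minutes.

3. Should she change her conclusion?

No. Matching curves are expected without AR, so she can report her finding for PC-3 as planned.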